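After an hour in carbon-13 dioxide, roughly a quarter of a maize leaf's malate carries label. Taking all of this as photosynthetic malate can overstate that pool, probably because unrelated pools acquire label more slowly and join the count.

Heating polyamine-coated nanotubes in oxygen similarly exaggerates their coating, probably because some tube carbon burns away with it, although bare tubes survive. In each case the measurement gathers in more than its target.

**Worked case**

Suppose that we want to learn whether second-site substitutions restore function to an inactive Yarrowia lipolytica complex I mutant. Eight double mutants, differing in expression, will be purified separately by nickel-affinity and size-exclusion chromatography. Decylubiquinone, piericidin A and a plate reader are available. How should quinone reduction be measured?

The usual readout, NADH consumption, would register every catalyst able to perform the reaction. Small true signals are easily swamped by such additions. Complex I here stands where the active malate and the coating stood, while the slow pools and burning tubes have their counterpart in NDH2. This alternative NADH dehydrogenase is known to survive both purification steps in variable amounts. An inactive double mutant could therefore appear rescued, and piericidin-resistant as well.

The leaf requires a kinetic correction, but here the extra signal can be avoided by choosing deamino-NADH, on which NDH2 is virtually inactive. Mix 0.5 µg/mL enzyme with 200 µM decylubiquinone in buffer containing asolectin and CHAPS. Start with 200 µM deamino-NADH and follow A340 minus A380, with and without 1 µM piericidin. Score rescue only where the rate clearly exceeds inhibited wild type, and only then adjust for complex I content.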